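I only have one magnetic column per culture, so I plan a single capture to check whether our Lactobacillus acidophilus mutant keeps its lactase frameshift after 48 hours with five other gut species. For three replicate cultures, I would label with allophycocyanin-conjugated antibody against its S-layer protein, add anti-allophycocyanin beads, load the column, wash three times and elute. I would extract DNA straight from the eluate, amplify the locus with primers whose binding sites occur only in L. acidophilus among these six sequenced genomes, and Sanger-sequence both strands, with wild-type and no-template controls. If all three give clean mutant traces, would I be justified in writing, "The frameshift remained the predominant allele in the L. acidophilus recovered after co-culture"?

A clean Sanger trace tells me that most amplifiable copies of the locus in the eluate carry the frameshift. A minority below roughly 10–20% could hide, but "predominant" allows for that. A substantial revertant population, or one with a nearby compensating indel, would give overlapping peaks downstream.

Could something else supply a mutant trace? A single capture will probably carry over other species, but their genomes lack the primer sites, so I don't need a pure eluate. The no-template control checks for stray amplicon in the reagents, and the wild-type control shows that I can amplify and read the other allele. Templates differing by a small frameshift should amplify almost equally.

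Three washes should remove most free DNA, though dead cells with an S-layer could be captured and counted. That would matter if I were claiming viability or fitness, but my sentence concerns only the allele in the cells recovered.

What could be present and leave no trace? Cells that shed or switched their S-layer might escape the antibody. I see no mechanism tying that to lactase reversion, and they fall outside "recovered" anyway. A deletion removing a primer site would also be invisible, but it would have to overtake all three cultures in 48 hours, with no evident gain from deleting an already broken gene. A suppressor elsewhere could restore lactose use, yet the frameshift would still be there, and I claim nothing about phenotype.

None of this undermines the wording, so I'll go ahead with one capture per culture. If all three give clean mutant traces on both strands and the controls behave, I can write the sentence as it stands.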